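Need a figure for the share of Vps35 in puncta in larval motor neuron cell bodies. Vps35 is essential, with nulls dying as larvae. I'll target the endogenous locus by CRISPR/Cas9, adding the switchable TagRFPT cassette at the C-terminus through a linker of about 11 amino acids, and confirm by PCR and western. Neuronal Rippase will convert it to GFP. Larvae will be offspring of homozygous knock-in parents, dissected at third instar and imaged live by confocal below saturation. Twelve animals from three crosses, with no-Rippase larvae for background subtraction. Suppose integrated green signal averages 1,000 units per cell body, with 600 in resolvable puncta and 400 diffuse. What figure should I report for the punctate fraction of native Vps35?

Your green signal reports where folded GFP sits, so the first question is whether the fusion behaves like native Vps35. A C-terminal tag could impair retromer assembly or endosome recruitment, shifting protein into the cytosol or into aggregates. Your genetics argues against that. Nulls die as larvae, yet your homozygous knock-in parents reached adulthood and bred, and their offspring have no untagged maternal supply to hide a defect. That directly tests the TagRFPT form, but GFP occupies the same position after the switch. A subtle shift remains possible, though a large one is unlikely.

Next, something else could supply or hide green signal. Autofluorescent granules and any green emission from TagRFPT are covered by your no-Rippase larvae, provided you subtract background from both pools. Cleaved GFP would inflate the diffuse pool, but it would need to be about 15% of the total to move a true 70% down to 60%. There is no particular reason to expect that, and probing converted animals for GFP on your western would reveal it. Acid quenching should matter little because Vps35 sits on the cytosolic face of endosomes. If Vps35 were not concentrated on organelles at all, you would see a fairly even cytoplasmic glow after subtraction, rather than most of the signal in discrete spots.

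Finally, leftover red protein could bias the result if old and new molecules localised differently. Retromer cycles on and off membranes much faster than the days available before third instar, so the green pool should be representative even if some red remains.

I would report about 60% (600/1,000) of Vps35 in resolvable puncta in third-instar motor neuron cell bodies, measured with an endogenous GFP tag and given with the spread across your twelve animals. That is a reasonable estimate for the native protein. State your segmentation threshold, and call the other 40% diffuse, since it can include carriers too small to resolve.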